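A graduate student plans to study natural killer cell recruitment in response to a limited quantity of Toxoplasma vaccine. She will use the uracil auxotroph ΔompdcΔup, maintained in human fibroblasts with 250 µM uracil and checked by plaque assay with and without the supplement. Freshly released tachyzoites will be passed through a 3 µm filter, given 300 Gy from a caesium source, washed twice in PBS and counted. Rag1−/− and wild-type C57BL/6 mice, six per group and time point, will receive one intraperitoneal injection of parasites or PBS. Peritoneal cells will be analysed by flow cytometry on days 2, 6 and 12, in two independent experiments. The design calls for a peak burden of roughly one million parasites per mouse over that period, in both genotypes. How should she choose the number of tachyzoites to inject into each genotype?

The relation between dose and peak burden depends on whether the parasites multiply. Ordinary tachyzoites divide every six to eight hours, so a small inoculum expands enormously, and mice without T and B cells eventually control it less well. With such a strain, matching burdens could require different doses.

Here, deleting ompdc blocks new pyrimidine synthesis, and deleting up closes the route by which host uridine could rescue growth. Free uracil remains usable, though, and her plaque assay cannot tell us whether the traces in a mouse would permit slow multiplication. With an unirradiated vaccine, she would need to consider that before equating dose with peak, particularly in animals lacking T and B cells. Does it matter for this preparation? It does not, because 300 Gy prevents sustained replication through DNA damage, whatever nutrients or immune defences the parasites meet.

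Irradiated tachyzoites can generally still invade and secrete their effectors, so they should still recruit natural killer cells, which both genotypes possess. Losses during filtration and washing need no correction, since she counts afterwards. From injection onwards the parasites can persist or be cleared, and a difference in clearance between genotypes cannot raise the peak.

The inoculum therefore sets the maximum burden, and reducing it for the immunodeficient mice would simply give them a smaller stimulus. She should go ahead with about one million counted tachyzoites per mouse, using the same dose in both genotypes.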